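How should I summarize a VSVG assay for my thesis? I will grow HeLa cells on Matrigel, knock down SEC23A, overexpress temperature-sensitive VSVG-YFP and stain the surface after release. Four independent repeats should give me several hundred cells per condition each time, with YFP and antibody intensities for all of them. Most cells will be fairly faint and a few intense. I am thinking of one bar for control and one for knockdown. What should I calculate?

Draw a pair of bars for each expression range. SEC23A knockdown impairs VSVG transport more in bright HeLa cells, on Matrigel too. Think of roughly a tenth lost in modest expressers and nearly a third in high ones, although the evidence for those sizes is slim and your repeats should supply your own. A single pair of bars would mostly show your faint, least affected cells.

Don't throw out intense cells as artifacts. Keep all healthy YFP-positive cells, surface-negative ones included, and check that camera and antibody staining are unsaturated. Subtract background from both channels and divide surface by total YFP for each cell.

Pick YFP boundaries from your distribution before comparing treatments, and use identical ones for both. There is no standard cut-off, so confirm that moving them leaves the conclusion intact. In each bin, check that expression is similar and compare knockdown with control across the four repeats. Take more images if the top bin is thin.

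Unless the effect proves flat, present the bins separately and attach each claim to its expression range.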